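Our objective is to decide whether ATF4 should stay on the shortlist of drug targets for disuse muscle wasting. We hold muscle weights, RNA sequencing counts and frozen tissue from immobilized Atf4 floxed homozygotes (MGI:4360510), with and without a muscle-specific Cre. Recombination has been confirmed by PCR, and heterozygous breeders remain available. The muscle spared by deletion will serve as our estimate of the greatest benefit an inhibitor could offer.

No target ranking will be issued until we establish that the controls can make ATF4. This allele has been described as null without Cre because its cassette interrupts the exon 1 splice donor. In that case, even an excellent target would show no benefit from deletion and would be wrongly dropped. The reported protein evidence does not extend to muscle, so we will test it ourselves.

We will sequence the insertion boundaries and breed Cre-free homozygotes alongside wild-type littermates. Myotubes from each animal will receive thapsigargin, with Xbp1 splicing confirming stress independently. After correcting ATF4 bands for background and loading, we will divide the homozygote mean by the wild-type mean and judge it against variation among wild types. Wild-type induction must be visible for the assay to count.

A ratio near zero voids the benefit estimate, and ATF4 stays listed pending muscle-targeted knockdown or a validated allele. An intermediate ratio requires a repeat with wild types. Ranking proceeds as planned only with a ratio near one, normal animals and protein loss after Cre.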